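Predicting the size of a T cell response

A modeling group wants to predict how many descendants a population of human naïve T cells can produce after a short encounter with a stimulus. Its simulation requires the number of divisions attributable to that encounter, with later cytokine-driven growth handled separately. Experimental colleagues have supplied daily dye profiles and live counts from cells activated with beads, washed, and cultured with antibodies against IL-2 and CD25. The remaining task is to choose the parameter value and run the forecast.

Such profiles arise because a cell shares its dye between its daughters, leaving each generation half as bright as the last. After stimulation ends, average division rises toward a plateau. Blocking IL-2 removes feedback that varies with donor and density, but it also causes cells to die, so the plateau is estimated from a dwindling remnant. The forecast magnifies this uncertainty, since an error of one division changes predicted yield about twofold.

The parameter should therefore come from cultures given IL-2 together with the blockers. Although the dose is about three times their neutralizing capacity, it sustains the cells without appreciably extending division.

Stimulate labeled cells for 42 hours using 100 U/mL IL-2 and one anti-CD3/CD28 bead per cell. After bead removal and two washes, take a baseline count. Transfer the cells to complete medium containing 31.6 U/mL recombinant human IL-2, 5 µg/mL MQ1-17H12 anti-IL-2, and 1 µg/mL basiliximab. Prepare parallel cultures with antibodies alone, to detect division caused by the supplement, and with medium alone, to expose endogenous IL-2 effects.

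Record absolute live numbers by generation on four successive days. A generation i containing N_i cells represents C_i = N_i/2^i founders. The sum ΣC_i, relative to baseline, measures survival. The model's division parameter is the highest value that Σ(i × C_i)/ΣC_i reaches in the supplemented cultures.

Because the recipe rests on one laboratory's experience, confirm locally that supplementation increases late founder totals. Mean division should agree with antibodies alone wherever counts are adequate, and the division regulator Myc should decline similarly. Extra division calls for less IL-2. Revalidate for memory cells, weaker stimuli, or other antibodies, and retain CD25 blockade.

Donor-specific death rates should not come solely from these cultures, which can conceal differences in IL-2 production. Differences confined to plain medium call for measurements of secreted IL-2 and surface CD25.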